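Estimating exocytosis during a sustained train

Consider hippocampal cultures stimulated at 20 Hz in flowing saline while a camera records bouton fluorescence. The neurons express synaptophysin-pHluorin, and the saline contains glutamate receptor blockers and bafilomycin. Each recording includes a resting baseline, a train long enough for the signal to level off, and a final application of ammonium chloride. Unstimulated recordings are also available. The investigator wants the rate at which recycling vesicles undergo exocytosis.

The analysis depends on what must happen between fusion and the optical signal. With a membrane dye such as FM4-64, the dye must escape before retrieval, and perfusion alone may leave enough behind to lower the apparent rate. Those experiments call for a cyclodextrin scavenger during stimulation and, because outcomes differ among laboratories, a check against faster-dissociating FM2-10.

Here the reporter is pHluorin, which is attached to a vesicle protein and brightens when fusion releases the vesicle's acidity. No dye has to leave the membrane, so a scavenger has nothing to clear. Bafilomycin prevents reacidification, keeping retrieved vesicles bright. The usual analysis of cumulative fluorescence therefore applies.

First, select boutons that remain in focus, subtract local background, and subtract each bouton's mean baseline to obtain ΔF.

Second, inspect the unstimulated recordings. Fluorescence can creep upward in bafilomycin through spontaneous fusion and gradual alkalinization. Correct for this drift if it is appreciable over the duration of the train.

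Third, divide ΔF by its plateau during stimulation. The result, R(t), is the fraction of the recycling pool that has fused at least once. Dividing the plateau by the ammonium chloride response separately estimates the recycling share of all labeled vesicles.

Fourth, fit R(t) = 1 − exp(−kt), measuring time from the start of the train. If the residuals show a trend, report (dR/dt)/(1 − R) in successive windows, avoiding the noisy region near the plateau.

Finally, summarize by coverslip and independent culture, and state the temperature and stimulus frequency. The readily releasable pool is spent within seconds at 20 Hz, so the sustained rate mainly describes recruitment of reserve vesicles. The existing recordings are sufficient for this estimate.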